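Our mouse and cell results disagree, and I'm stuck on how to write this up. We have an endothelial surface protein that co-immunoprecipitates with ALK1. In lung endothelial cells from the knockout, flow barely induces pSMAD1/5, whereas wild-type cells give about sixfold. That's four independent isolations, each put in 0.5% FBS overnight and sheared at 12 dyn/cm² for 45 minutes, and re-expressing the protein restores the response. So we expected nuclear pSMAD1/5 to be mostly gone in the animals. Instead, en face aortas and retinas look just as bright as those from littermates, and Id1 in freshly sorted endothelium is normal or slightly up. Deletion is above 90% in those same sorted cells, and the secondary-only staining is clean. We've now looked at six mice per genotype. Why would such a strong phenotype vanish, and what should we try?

Most likely, your protein sensitizes ALK1 to scarce ligand. Flow lowers the BMP9 concentration needed for signaling, which matters in 0.5% FBS, whereas circulating BMP9 and BMP10 may be enough to bypass it. Compensation in the animals comes second.

1. Shear both genotypes unstarved in 20% serum, with static controls, for 45 minutes and 24 hours, since vessels are ligand-rich and flow-adapted. The defect may vanish or, as with Endoglin in culture, reverse by 24 hours.
2. Serum supplies more than BMPs, so titrate BMP9 from 1 pg/mL to 1 ng/mL in 0.5% FBS in both genotypes, static and sheared, including no added ligand. Knockout responses catching up at high doses would support ligand scarcity.
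3. If they do, partially neutralize BMP9 and BMP10 in mice, expecting knockouts to lose pSMAD1/5 first.
4. If the defect persists throughout, test compensation by staining within days of an induced deletion, if your allele allows.

For now, write that the protein is required for acute flow-induced signaling in low serum but dispensable for steady-state pSMAD1/5 in the vessels examined.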